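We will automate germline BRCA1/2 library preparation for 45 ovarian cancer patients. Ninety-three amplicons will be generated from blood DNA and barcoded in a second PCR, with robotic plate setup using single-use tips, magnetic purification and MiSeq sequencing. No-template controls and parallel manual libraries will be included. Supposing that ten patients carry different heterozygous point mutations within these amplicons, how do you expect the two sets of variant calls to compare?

Both workflows amplify the same blood DNA with the same primers, and a heterozygous germline variant should appear in roughly half the reads. Carryover between wells is the natural concern with robotic PCR setup, but it would have to supply a sizeable share of a sample's reads to imitate or hide a heterozygote. Single-use tips make that unlikely, and the no-template controls would reveal widespread contamination. Small pipetting differences may alter depth per amplicon, but will not change genotypes at adequate coverage. I expect the calls to agree, with both methods identifying all ten mutations in the same patients at allele fractions near 50%, and neither finding them in the other 35.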